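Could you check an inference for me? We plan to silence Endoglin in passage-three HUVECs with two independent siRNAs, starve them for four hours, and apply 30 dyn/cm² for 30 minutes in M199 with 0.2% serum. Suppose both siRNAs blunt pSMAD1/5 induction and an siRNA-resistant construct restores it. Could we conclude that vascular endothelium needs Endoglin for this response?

Off-target silencing is the obvious objection, but two siRNAs and a rescue would answer it.

My concern is that you are testing a helper while the material it gathers is scarce. Efficient capture can be decisive during a shortage and irrelevant when supply is plentiful. Endoglin helps capture BMP9 and BMP10, which your cells get from serum. At 0.2%, they receive roughly 1–30 pg/mL BMP9, below the receptor ALK1's half-maximal point of about 50 pg/mL and far below blood levels. You would probably be attributing to vessels a dependence created by the medium.

In HUVECs, knockdown blunts the 30-minute response in 0.2% serum, has no detectable effect at that time in 20%, and raises pSMAD1/5 after 24 hours in 20%. Make unstarved cells in 20% serum your main experiment, static controls included. Lyse separate slides at 30 minutes and 24 hours, comparing knockdown with control at each time. Keep your present design as the ligand-limited comparison, and claim a physiological requirement only if the defect persists in rich medium.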